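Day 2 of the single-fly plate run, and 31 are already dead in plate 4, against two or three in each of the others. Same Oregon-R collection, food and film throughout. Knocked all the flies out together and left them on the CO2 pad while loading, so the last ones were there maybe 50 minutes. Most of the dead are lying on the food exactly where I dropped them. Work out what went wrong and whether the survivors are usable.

The likeliest cause is too long on the CO2 pad, assuming plate 4 was loaded last. Fifty minutes in dry gas combines oxygen deprivation with dehydration, and flies lying where you dropped them probably never woke up. Map the deaths against loading order, as a rise towards the last wells would largely confirm it.

If deaths are scattered and wings are glued down, the unconscious flies may instead have stuck to wet food. Also check that plate 4's film was actually perforated.

I would not use the survivors for lifespan, stress or behavioural measurements. Long CO2 exposure can have lasting effects, and these flies are now a selected group. Plates 1 to 3 are probably fine for a pilot if you record loading order, but they also had substantial exposure, so at day 2 I would restart anything definitive.

Next time, anaesthetise 15 to 20 flies at once, keep each batch under five minutes, and bubble the CO2 through water. Cover each row as you fill it, use food with no surface moisture, and leave the plate on its side until the flies are walking. Spread treatments across plates so that loading order cannot mimic an effect. Check after an hour and replace any that haven't recovered with spares. If losses persist, load with an aspirator and no anaesthetic.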